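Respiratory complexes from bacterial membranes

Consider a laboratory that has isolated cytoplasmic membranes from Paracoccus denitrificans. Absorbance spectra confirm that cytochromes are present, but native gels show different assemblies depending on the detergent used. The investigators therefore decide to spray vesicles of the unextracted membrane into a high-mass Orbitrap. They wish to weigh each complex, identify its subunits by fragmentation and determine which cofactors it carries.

Most workers would first remove all glycerol and add a strong supercharger from a proteoliposome protocol. Such protocols, however, must disperse as many as 1,000 lipids per protein. A native membrane has only about 30–50, and its crowded vesicles readily aggregate, endangering long acquisitions. The additive should suit this composition. Ordinary glycerol supplies modest supercharging for in-source release and also stabilizes the membrane.

Prepare vesicles of 100–200 nm by nitrogen cavitation and wash them on a 100 kDa filter. Adjust to about 300 μg/mL protein in 500 mM ammonium acetate containing 5% (v/v) glycerol. Use uniform 4–5 μm emitters, since droplet size affects supercharging. Survey near −160 V desolvation and 300 °C with about 5 V of collisional activation. Identify isolated complexes by combined electron-capture and collisional fragmentation. Separately eject subunits to check mass and charge balance and cofactor retention.

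Because this formulation has had limited testing, confirm that it gives more resolved complexes and a more durable spray than an otherwise identical glycerol-free sample. Deeply embedded proteins may escape detection even when abundant.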